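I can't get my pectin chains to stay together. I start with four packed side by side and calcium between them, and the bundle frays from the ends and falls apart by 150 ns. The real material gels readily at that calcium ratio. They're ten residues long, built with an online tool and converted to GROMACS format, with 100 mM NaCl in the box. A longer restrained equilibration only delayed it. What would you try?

I'd try longer chains first. Cooperative calcium binding in pectin needs roughly 15 to 20 consecutive unesterified residues, so a bundle of decamers may fray even with a good model. Use 24 to 30 residues, or bond each chain to its periodic image to remove the ends. Start with an antiparallel pair of twofold helices and one calcium per four carboxylates between them, adding more for larger bundles.

Before rebuilding, check the topology. Each fully deprotonated, unesterified decamer should carry a charge of −10 without scaling. Compare energy terms before and after conversion too, because GLYCAM uses unscaled 1-4 interactions and can silently inherit AMBER protein scaling.

The other main suspect is weak calcium binding relative to sodium, and your existing trajectory should help you tell. If central bridges persist until the peeling reaches them, blame length. If calcium leaves throughout or sodium replaces it, rerun without the NaCl and with some excess calcium chloride, since your box may hold far more sodium per calcium than the real gel does.

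Should periodic chains also separate across three runs of about 300 ns, test your parameters against measured calcium binding to acetate or galacturonate, including any NBFIX terms. Weak restraints between chains remain an option for studying junction structure, though you then can't draw conclusions about stability.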